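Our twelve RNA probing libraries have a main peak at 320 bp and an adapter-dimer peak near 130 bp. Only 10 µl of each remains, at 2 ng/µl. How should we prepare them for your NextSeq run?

Pool the libraries first, provided their indexes are distinct, then remove the dimer with a 0.8× AMPure XP or equivalent bead cleanup. Each tube holds only 20 ng, so one pooled cleanup is safer than twelve small ones. The dimer does need to go, because it clusters more efficiently than your library.

Balance the pool using the molarity of each 320 bp peak, since total concentration includes dimer. Take up to 5 µl of each, keeping the rest as insurance. That gives at most 60 µl and 120 ng.

For 60 µl, add 48 µl of well-mixed, room-temperature beads and bind for five minutes. Separate on the magnet, wash twice with fresh 80% ethanol, and dry briefly without letting the pellet crack. Elute in 20 µl of 10 mM Tris, pH 8.5. Keep the supernatant until you've confirmed recovery.

Check the pool by Qubit and a high-sensitivity Bioanalyzer or TapeStation trace, adding qPCR if available. At 320 bp, 1 ng/µl is about 4.7 nM, so recovering even 40 ng gives roughly 9 nM, which is ample for a NextSeq. Aim for dimer below about 0.5% by molarity, particularly for the patterned flow cells of the 1000/2000. If a clear peak remains, bring the volume to 50 µl and repeat at 0.8×.

If one or two libraries are mostly dimer, clean them as a separate pool so they don't compromise the rest. For dimer that survives two rounds, gel purification separates better but loses more material. Reamplify only if yield is too low, using three or four cycles after cleanup, because PCR favors the dimer.

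Please send the pool undenatured in a low-bind tube, with its final trace, concentration, index list and required read lengths. Mention whether these are amplicons or start with a fixed sequence, as low diversity may call for 10 to 20% PhiX.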